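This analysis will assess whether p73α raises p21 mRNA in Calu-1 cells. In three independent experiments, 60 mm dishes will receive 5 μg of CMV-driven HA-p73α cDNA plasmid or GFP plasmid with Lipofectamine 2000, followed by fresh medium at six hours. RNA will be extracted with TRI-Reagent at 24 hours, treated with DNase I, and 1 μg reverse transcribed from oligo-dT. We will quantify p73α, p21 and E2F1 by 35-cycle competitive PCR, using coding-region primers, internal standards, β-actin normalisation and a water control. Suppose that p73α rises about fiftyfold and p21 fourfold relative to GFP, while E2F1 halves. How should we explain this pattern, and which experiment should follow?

p73α binds the p53 response elements in the p21 promoter, and Calu-1 cells lack p53, so a fourfold rise in p21 fits transactivation by p73α itself. In turn, p21 inhibits cyclin-dependent kinases, leaving Rb hypophosphorylated and able to repress E2F targets. Because E2F1 is one of those targets, its halving could follow from the p21 rise.

The p73 primers would also amplify any plasmid left in the RNA, which a water control cannot reveal. Extraction and DNase I remove most of that DNA, although a residue could still inflate the fiftyfold figure against a low endogenous baseline. To change our interpretation, however, it would have to create the p21 and E2F1 differences, and neither plasmid carries those sequences or β-actin. The conclusion would be the same whether p73α mRNA had really risen tenfold or fiftyfold.

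What remains open is whether the two responses are linked. If p21 mediates the E2F1 decrease, removing it should restore E2F1 towards control levels, whereas continued repression despite good knockdown would point to another route.

We will therefore conclude that p73α raises p21 mRNA independently of p53, and probably lowers E2F1 through p21 and Rb. The next experiment will repeat both transfections with p21 or control siRNA, measuring E2F1 mRNA and blotting for HA-p73α, p21 and phosphorylated Rb.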